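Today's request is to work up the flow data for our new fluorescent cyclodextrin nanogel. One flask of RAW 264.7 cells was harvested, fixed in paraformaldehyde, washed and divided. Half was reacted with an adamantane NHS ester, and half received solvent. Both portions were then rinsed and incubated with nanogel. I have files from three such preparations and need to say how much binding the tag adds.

Subtracting untagged from tagged signal is the standard analysis, and it can mislead when adamantane activates the macrophages. Living RAW 264.7 cells fed Ac4ManNAda gain CD11b, CD86 and F-actin without cyclodextrin, which makes tag-only and sugar-only controls necessary.

These cells, however, were fixed before they encountered adamantane. They couldn't respond by making receptors or rebuilding actin, so activation controls would add nothing.

I'll gate single cells, subtract the solvent sample's median fluorescence from the tagged sample's for each preparation, and report the mean difference with its spread.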